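The inhibitor PR-957 blocks one subunit of the proteasome, so the activity lost indicates that subunit's share. However, one proteasome subtype containing it needs extra inhibitor. The smallest dose that silences the most sensitive subtype leaves this one partly working, and the share comes out too small.

In mouse brain, a dilute driver vector can trigger fluorescence in scattered neurons. The dilution that works in hippocampus leaves infected Purkinje cells of the cerebellum unlit, probably because their threshold for triggering is higher. The mechanisms differ, but each procedure was tuned on an easy target and undercounts a harder one.

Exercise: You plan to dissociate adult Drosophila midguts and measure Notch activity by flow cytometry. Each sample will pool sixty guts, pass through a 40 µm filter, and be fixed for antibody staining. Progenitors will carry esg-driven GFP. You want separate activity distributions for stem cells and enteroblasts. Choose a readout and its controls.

Solution: The design puts two cell types on one scale, and a readout chosen for the more active can flatten the other into background. Enteroblasts are the easy target, like the sensitive proteasomes and hippocampal neurons. Stem cells are the harder one. The customary Su(H)GBE-lacZ misses their low activity in intact guts, and a cytometer is unlikely to recover it, so they would appear inactive.

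Unlike inhibitor or vector, natural signalling cannot be increased without spoiling the measurement. Choose E(spl)mβ-lacZ, which under the microscope detects weak stem cell activity alongside a much stronger enteroblast signal. Whether a cytometer can resolve that weak signal needs a pilot. Gate single cells by GFP and Delta, checking that Delta staining survives dissociation, and record β-galactosidase as a continuous value. Run reporter-free samples and samples given up to a week of adult-restricted Notch RNAi. Proceed if stem cells lie above background and knockdown brings them down to it.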